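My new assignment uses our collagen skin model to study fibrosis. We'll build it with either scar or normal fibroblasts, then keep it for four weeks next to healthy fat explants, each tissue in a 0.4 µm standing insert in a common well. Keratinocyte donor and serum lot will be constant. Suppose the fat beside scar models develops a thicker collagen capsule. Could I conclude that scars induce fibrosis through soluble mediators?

That inference would locate the makers of the matrix purely by where I placed them a month earlier. With cells capable of moving, starting position is weak evidence of final position, and material deposited by visitors can look like a change in the resident tissue.

The capsule could be built by the scar fibroblasts themselves. My normal-skin control wouldn't rule this out, because scar cells might migrate more readily, or deposit more once they arrive. I could end up hunting for a mediator that doesn't exist.

Fibroblasts from this kind of model can get into the neighboring insert within about three weeks and encase specimens in cells and matrix, even with 0.4 µm membranes. No one knows how, and the record across labs is mixed, so I'll have to look for myself. Without that, I could say only that scar co-culture thickened the capsule and that contact wasn't excluded.

Before casting, I'll give both fibroblast populations a stable fluorescent label, since collagen I staining can't tell me who built a capsule. I'll image weekly to see whether thickening comes before any labeled cells, then section the explants with their surfaces intact, comparing them with source tissue and unexposed fat. I'll report crossover separately for each group. I'll also treat fat with filtered medium from both models. A negative result there would be inconclusive, but a thicker capsule with scar medium would support soluble mediators.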